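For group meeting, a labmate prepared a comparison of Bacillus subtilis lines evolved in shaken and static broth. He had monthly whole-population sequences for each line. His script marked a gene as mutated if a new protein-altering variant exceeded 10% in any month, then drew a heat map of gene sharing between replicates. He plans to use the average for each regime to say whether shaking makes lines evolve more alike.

The words "in any month" are the weak point. They admit one-month variants, including errors, which can easily top 10%. When private to a line, these lower Jaccard similarity, the genes common to two lines divided by their combined distinct genes. The regime with more flickering calls then seems to evolve less alike. Deducting expected random sharing would not undo that.

He should draw a second heat map using only mutations recorded in at least two months within a line, applying this rule before assigning genes and without demanding fixation. For each map, he should calculate the contrast in mean within-regime similarity and test it by permuting the lines' labels. He should also compare the numbers of dropped genes across regimes, depths and batches, and see whether readmitting high-frequency newcomers from the final month matters.

Both maps belong in the talk, with the second supporting any claim about enduring change. If the contrast largely disappears and the less similar regime dropped more genes, flickering calls probably accounted for it. If it stays, something else contributes.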